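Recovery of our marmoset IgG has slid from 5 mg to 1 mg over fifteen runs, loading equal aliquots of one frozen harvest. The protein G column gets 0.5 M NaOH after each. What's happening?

The NaOH is almost certainly destroying your protein G. Unlike the engineered, alkali-stable protein A resins for which 0.5 M NaOH is routine, protein G tolerates it poorly, so each clean removes more binding capacity. The damage is permanent, and you'll need a new column.

To confirm it, run the load, flow-through and eluate from an early and a recent run on a gel, or blot them if the harvest contains serum. Increasing IgG in the flow-through means lost capacity. If you haven't kept fractions, put one aliquot over fresh protein G. Getting about 5 mg again shows that the column is at fault and the harvest is fine.

Fouling by lipid or precipitate is a distant second, and would usually come with rising back pressure or discoloured resin. Spinning and filtering each thawed aliquot prevents most of it. If fresh resin also gives a poor yield, check that the load is near pH 7 and the elution buffer is still about pH 2.7, then look for antibody in any pellet that forms on thawing.

On the new column, elute with 0.1 M glycine pH 2.7 into about a tenth volume of 1 M Tris pH 8.5. Strip with a few column volumes of glycine at pH 2.5, re-equilibrate promptly in PBS and store in 20% ethanol at 4 °C. That is normally enough between runs of the same antibody. Clean only when pressure or carryover calls for it, using a brief wash with 0.1% nonionic detergent or whatever the manufacturer recommends.

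If you need NaOH for endotoxin control, try an alkali-stable protein A such as MabSelect SuRe or PrismA. Test a small aliquot first to check that your marmoset IgG binds, then clean with 0.1 to 0.5 M NaOH for about 15 minutes.

Hang on to any flow-through from the poor runs, since it probably holds up to 4 mg per run that you can recover on fresh resin.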